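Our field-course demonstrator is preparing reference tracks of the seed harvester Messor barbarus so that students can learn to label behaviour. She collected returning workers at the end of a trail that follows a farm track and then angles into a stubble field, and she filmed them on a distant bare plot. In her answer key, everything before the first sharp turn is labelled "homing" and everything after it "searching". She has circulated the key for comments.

Test where the workers go after that turn before labelling it. Their trail had two legs, and in Veromessor pergandei a displaced forager can change from one leg's bearing to the next with no chemical trail or familiar panorama. That evidence does not establish the same behaviour in Messor, but the key could be teaching students to call route following a search.

Measure the homeward bearing along the farm track. Cut the paths at changes of course that exceed 60° and hold for 20 cm, then pool the second segments, one per worker. Compute the Rayleigh statistic, Z = nr², for n workers with mean resultant length r. If it is significant, check the mean's 95% confidence interval against the farm track and the directions to the fictive corner, fictive nest and release site.

Label a match to the farm track "retracing", even for workers that turned only about halfway to the corner, because bearing is a better guide than distance. Reserve "searching" for the stage at which they no longer share a direction.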